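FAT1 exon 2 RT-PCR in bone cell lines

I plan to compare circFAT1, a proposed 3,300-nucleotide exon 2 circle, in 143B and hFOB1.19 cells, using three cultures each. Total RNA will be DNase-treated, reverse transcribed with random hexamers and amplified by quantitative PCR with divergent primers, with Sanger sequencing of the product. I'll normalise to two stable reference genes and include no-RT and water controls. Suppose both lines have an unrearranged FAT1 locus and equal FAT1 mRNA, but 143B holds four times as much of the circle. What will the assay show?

The assay should show about four times as much circFAT1 in 143B. Divergent primers face away from each other on ordinary FAT1 mRNA, but give a product when the end of exon 2 is joined to its start, and random hexamers copy the circle without needing a poly(A) tail.

The same junction could also come from a genomic exon duplication or a linear trans-spliced RNA. Here the locus is unrearranged, and DNase treatment and the no-RT control cover DNA carryover. Trans-splicing is generally rare, and it would have to supply a sizeable share of the junctions to distort the ratio. With the circle present and FAT1 mRNA equal in the two lines, there is no reason to expect that.

The straightforward prediction therefore holds. After normalisation, 143B should cross threshold about two cycles earlier than hFOB1.19, assuming near-100% amplification efficiency, giving a roughly fourfold difference. Sanger sequencing should read from the 3′ end of exon 2 directly into its 5′ start, and the no-RT and water controls should be negative.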